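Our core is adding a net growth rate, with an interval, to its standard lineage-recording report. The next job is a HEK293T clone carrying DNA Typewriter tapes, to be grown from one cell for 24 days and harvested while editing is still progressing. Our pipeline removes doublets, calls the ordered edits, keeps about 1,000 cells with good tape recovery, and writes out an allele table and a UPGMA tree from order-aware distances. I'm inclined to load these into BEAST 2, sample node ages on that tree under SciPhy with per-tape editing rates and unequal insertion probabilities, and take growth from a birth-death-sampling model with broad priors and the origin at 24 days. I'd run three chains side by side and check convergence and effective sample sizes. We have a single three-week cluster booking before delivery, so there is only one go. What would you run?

The part that worries me is the UPGMA tree. It saves computation, but fixing it also declares every split correct, including those decided by ties or missing tapes. Where related cells have been separated, SciPhy must explain their shared edits as independent events or move the nodes to accommodate them. Growth is inferred from those node ages, so you risk a biased rate with an interval that omits topological uncertainty. Three chains could agree perfectly because they share the same errors. I can't predict the size of the bias, but your diagnostics would not reveal it.

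The other choices hold up better. Broad priors leave birth, death and sampling fraction confounded, but under constant rates the net growth rate remains estimable. The 24-day origin is right for a single founder, provided it is set as the origin rather than the root age. Ongoing editing makes saturation less of a concern, and unequal insertion probabilities allow for common edits matching by chance. Filtering on tape recovery could favour lineages that express the recorder well, though that matters mainly if they also grow differently.

Letting the topology move has its own cost, since a 1,000-tip tree may not mix within three weeks. A few hundred randomly chosen cells should mix much faster and still inform a single growth rate, at the price of a wider interval.

I would keep your model and three-chain design, but use UPGMA only as the starting tree, scaled to fit within 24 days, with topology operators switched on. Alongside the full dataset, launch three chains on one random subset of about 250 cells from the first day, with its own sampling fraction. Report the full result if growth, tree height and clade support agree across chains with adequate effective sample sizes, and otherwise report the subset, provided it passes the same checks.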